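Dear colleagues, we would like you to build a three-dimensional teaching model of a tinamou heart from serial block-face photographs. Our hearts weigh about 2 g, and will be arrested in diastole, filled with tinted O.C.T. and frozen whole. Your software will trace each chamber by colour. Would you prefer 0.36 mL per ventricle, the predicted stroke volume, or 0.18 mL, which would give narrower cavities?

Thank you for asking. Your tracing relies on a delicate partition holding in a liquid while both freeze. Under those conditions a water-based filling gains volume and its lining turns brittle, so the filling may force its way out.

If tinted medium breaches the right free wall, our software will follow the colour and count the spill as chamber. Your model would have an oversized right ventricle with a false opening.

Please use 0.18 mL. A full stroke volume, physiological as it sounds, can tear that wall in small bird hearts during freezing, probably because the medium expands. Half is enough to show the cavities clearly. Weigh each heart, calculate 0.5 × 0.175 × M^1.05 mL with M in grams, and draw back any excess before freezing. Send a few spares ahead, so that we can look for splits and tell you whether to reduce it.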